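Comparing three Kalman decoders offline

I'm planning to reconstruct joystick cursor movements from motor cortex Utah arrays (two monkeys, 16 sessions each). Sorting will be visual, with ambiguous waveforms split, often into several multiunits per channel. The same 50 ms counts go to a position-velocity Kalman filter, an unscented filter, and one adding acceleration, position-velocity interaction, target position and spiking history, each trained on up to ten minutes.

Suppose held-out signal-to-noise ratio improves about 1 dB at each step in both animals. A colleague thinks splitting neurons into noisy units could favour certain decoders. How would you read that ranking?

Your colleague's concern is easiest to judge by following what each step does to the signal. The array and threshold select which spikes you see, equally for all decoders. Sorting then divides those spikes among labels. Splitting a neuron gives sparser, noisier counts, but their sum retains the original information, and a filter can largely recombine them through similar weights. Binning at 50 ms discards fine timing, again equally for all three.

Splitting does make counts less Gaussian and adds parameters, so its cost needn't be identical across models. To create your ranking, though, it would have to produce roughly a 20% reduction in squared error at each step, in both animals. Ten minutes provides 12,000 training bins, and any overfitting from extra units should hurt the richest decoder most. Spiking history might recover a little structure introduced by splitting, but that is unlikely to be worth a whole decibel and would not explain the first improvement.

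The other step that could do more than intended is adding target position. If it is used for fitting and then estimated from neural activity during testing, it is a legitimate part of the model. If the true target is supplied during testing, it reveals where the cursor is heading and could account for the last gain. Nothing you describe requires that, so I would simply state how it is handled. Past spike counts are available to a real decoder and pose no such problem.

I would accept the ranking as a real offline result: the unscented filter beats the position-velocity filter, and the expanded model does best, with about 2 dB, or 37% less squared error, overall. Sorting is unlikely to explain it. Rerunning with units merged per channel would answer your colleague cheaply, and I expect the order to hold. Dropping the added features individually would show which ones help, while any benefit in closed-loop control needs its own test.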